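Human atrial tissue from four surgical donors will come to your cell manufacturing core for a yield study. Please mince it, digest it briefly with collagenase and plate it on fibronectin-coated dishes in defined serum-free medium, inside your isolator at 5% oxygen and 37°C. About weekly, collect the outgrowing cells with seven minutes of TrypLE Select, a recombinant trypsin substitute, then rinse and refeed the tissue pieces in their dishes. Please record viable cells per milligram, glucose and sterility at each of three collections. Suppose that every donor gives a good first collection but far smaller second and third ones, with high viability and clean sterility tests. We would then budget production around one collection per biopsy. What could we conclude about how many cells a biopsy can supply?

Smaller later collections could mean that the tissue has run out of cells able to migrate and divide. Before accepting that, I need to consider what else changes after the first week. Contamination is unlikely with clean sterility tests. Starvation should show in the glucose readings, and the pieces are refed. Five percent oxygen is close to tissue levels, and damage from mincing or collagenase would be expected to hurt the first collection too. Donor variation would hardly produce the same fall in all four.

The collection itself is different, because the first outgrowth is the only one that forms before the dish and tissue meet TrypLE. This protease releases cells by cutting adhesion proteins, and it can also cut the fibronectin coating and loosen the pieces. Serum would normally supply fresh fibronectin and vitronectin, along with protease inhibitors. A defined serum-free medium may supply none of these. Rinsing dilutes the remaining enzyme, so continuing digestion worries me less, but rinsing cannot restore the surface.

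Outgrowth needs the tissue to stay in contact with something that cells can grip and crawl across. Productive pieces on a stripped dish could therefore give very few cells. Those collected would still be highly viable, since that test says nothing about cells that never left the tissue. Every donor would show the pattern, because every dish gets the same treatment. Exhaustion and a damaged surface thus predict the same records.

I would conclude only that this procedure gives one good collection, and treat that yield as a lower bound on what a biopsy can supply. I consider surface loss a serious possibility, though unproven. Before fixing the budget, split each donor's pieces after the first collection, leaving half in place and moving half to freshly coated dishes, then compare yields per milligram. Recovery on fresh fibronectin would show that one collection undersells the biopsy, while a similar fall in both would make that budget much easier to defend.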